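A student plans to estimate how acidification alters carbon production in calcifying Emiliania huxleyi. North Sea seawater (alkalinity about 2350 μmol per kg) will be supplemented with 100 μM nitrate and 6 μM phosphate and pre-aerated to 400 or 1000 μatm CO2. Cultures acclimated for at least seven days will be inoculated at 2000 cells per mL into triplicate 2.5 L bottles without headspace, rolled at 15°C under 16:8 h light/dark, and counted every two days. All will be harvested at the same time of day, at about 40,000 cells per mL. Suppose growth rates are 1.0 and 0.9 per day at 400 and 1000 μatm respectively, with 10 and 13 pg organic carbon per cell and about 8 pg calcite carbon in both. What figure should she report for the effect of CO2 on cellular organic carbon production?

Cellular production is growth rate multiplied by carbon per cell, so the first question is whether the closed bottles stay near their intended chemistry. At 40,000 cells per mL, with 18 to 21 pg total carbon per cell, the cultures will have removed about 60 to 70 μmol of carbon per litre. That is only about 3% of a dissolved inorganic pool of roughly 2,100 to 2,300 μmol per kg. Calcification also removes about 53 μmol of alkalinity per litre, which partly offsets the fall in CO2. I would roughly estimate a 10 to 20% decline in pCO2 by harvest, with most of it in the last day. The treatments remain more than twofold apart, and it would take several times this biomass to seriously erode the comparison.

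Nutrient limitation could also inflate carbon per cell, but this biomass needs only roughly 5 to 7 μM nitrate and less than 0.5 μM phosphate, far below the additions. The acclimated cultures should still be growing exponentially after their three days or so in the bottles. Carbon per cell does vary over the light cycle, but harvesting at the same time of day keeps that comparable between treatments.

She can therefore use the usual calculation. Production is 1.0 × 10 = 10.0 pg organic carbon per cell per day at 400 μatm, and 0.9 × 13 = 11.7 at 1000 μatm. She should report an increase of about 17%, or 1.7 pg carbon per cell per day, with the uncertainty from her bottles. The 30% rise in organic carbon per cell is a change in content, which slower growth partly offsets. Calcite production is a separate result, falling by 10%, from 8.0 to 7.2 pg carbon per cell per day.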